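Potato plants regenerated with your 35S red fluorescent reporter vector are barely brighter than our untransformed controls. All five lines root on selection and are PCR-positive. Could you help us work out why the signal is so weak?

With all five lines equally faint, I would first suspect the imaging. Chlorophyll fluoresces strongly through long-pass red filters, making controls look nearly as bright as transformants. Compare young roots or dark-grown shoots with controls at identical settings, using a band-pass filter that excludes light above about 650 nm. For DsRed or tdTomato, excite near 550 nm and collect around 570 to 620 nm. For mCherry, use about 560 to 585 nm and collect 600 to 640 nm. Bright roots would show that the reporter works and give you an easy way to score.

If roots are also dim, expression may be low or the cassette damaged. Rooting only demonstrates the selection marker, and PCR can detect partial insertions or lingering Agrobacterium. Infiltrate Nicotiana benthamiana with your strain alongside a known red reporter and look after three days. If only our vector fails, sequence the plasmid recovered from that strain and restart from verified stock.

If infiltration works, check the potatoes by PCR across the whole cassette, with a vir gene control, and by RT-qPCR. An intact cassette with little transcript suggests silencing, in which case screen fifteen to twenty more lines or use a potato ubiquitin promoter. If transcript is plentiful, compare another red protein, such as tdTomato, in the same cassette. Some variants are bright on infiltration yet dim after regeneration, though this is uncertain in potato.

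Keep the five lines meanwhile, and send us your filter specifications and root images if the results are unclear.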